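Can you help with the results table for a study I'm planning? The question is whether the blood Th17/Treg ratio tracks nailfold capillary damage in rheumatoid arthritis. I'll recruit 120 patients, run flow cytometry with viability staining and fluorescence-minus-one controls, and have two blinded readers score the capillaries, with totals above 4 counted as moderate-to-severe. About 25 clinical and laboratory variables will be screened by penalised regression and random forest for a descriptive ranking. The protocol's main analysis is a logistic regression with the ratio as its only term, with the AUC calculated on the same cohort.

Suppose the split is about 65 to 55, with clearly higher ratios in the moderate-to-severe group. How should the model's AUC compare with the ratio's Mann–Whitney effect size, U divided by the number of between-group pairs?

I'll start with what the AUC responds to, which is only the ordering of patients. It is the fraction of pairs, one patient from each group, in which the moderate-to-severe patient has the higher score, with ties counted as half. U divided by the number of pairs is that same fraction for the raw ratio. A logistic model with the ratio as its only term gives probabilities that rise steadily with the ratio whenever the slope is positive, so it preserves every rank and tie.

Could fitting and evaluating on the same patients inflate the AUC? To do that, the fit would have to reorder them, and here it can only choose a direction. If there were no association, that choice would tend to nudge the AUC slightly above 0.5. With clearly higher ratios in one group, the direction is hardly in doubt, so I expect negligible optimism. The 25-variable screen adds none, because the ratio was specified beforehand.

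I also wonder whether extreme ratios, produced by very low Treg counts, could separate the two figures. They would have to fall in the milder group and be large enough to turn the fitted slope negative, making the AUC one minus the effect size. That is unlikely with the separation described, and the coefficient's sign will show it. Otherwise, any measurement error enters both calculations identically.

So I expect the two values to be exactly equal. With 65 and 55 patients there are 3,575 pairs, and the AUC is U/3,575, taking U in the direction of higher ratios in the moderate-to-severe group. For illustration, a U of 2,860 gives 0.80. If the software reports the smaller U, I would subtract it from 3,575 first. In the table I would give the AUC once with its confidence interval, noting that it equals the Mann–Whitney effect size, alongside the group medians and odds ratio.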